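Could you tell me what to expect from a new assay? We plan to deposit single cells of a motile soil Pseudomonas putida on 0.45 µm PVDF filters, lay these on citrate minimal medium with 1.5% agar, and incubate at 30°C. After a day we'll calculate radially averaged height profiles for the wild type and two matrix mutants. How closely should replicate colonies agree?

That depends partly on the surface your cells actually touch. Your recipe specifies a firm gel, but you are putting another material on top of it. A restraint supplied by one layer need not reach the next, and anything that can propel itself may go on doing so there. Small, chance movements early in growth then become lasting differences in form.

Here the agar supplies food, while the filter determines whether cells can travel. Motile E. coli K-12 does move on PVDF over 1.5% agar, plausibly in a thin film of liquid, and its colonies are lopsided and variable within 24 hours. For your organism this is only a suspicion, but if it holds, replicates will disagree, and averaging around a poorly defined centre could erase a real matrix phenotype.

Don't count on hard agar to immobilize cells on a filter. In E. coli, deleting the flagellin gene, fliC, gives reproducible, axially symmetric colonies with the adhesin genes left intact. Make the corresponding deletion in your isolate, and image it beside the wild type at 24 hours on your own filters and medium. If flagella are distorting the colonies, the deletion should give rounder outlines and height profiles that agree in all directions. In that case, rebuild both matrix mutants in it and use it as your control, remembering that your conclusions will describe colonies without flagella.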